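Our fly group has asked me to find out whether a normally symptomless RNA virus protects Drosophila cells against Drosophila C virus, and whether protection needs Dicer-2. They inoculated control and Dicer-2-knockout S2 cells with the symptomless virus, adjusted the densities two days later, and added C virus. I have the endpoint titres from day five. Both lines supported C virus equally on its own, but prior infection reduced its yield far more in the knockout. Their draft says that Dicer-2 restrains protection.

I should measure what the first virus alone does to each line through day five before assigning Dicer-2 any role. A virus that is symptomless under RNA interference may wreck cells without it, and wrecked cells are poor hosts. Adjusting densities on day two says nothing about their condition afterwards. Likewise, equal yields from C virus alone only describe cells spared the first infection.

I will set up infected and mock wells for daily microscopy and MTT assays, expressing viability as 100 × infected signal / mock signal for each genotype. Next to that, I will plot protection as log10(yield without prior infection / yield with it).

If the knockout is sicker, its extra protection is probably damage. I could then claim neither that Dicer-2 restrains protection nor that it is unnecessary, since injury might conceal a missing defence. If both lines remain similarly healthy, I can interpret the genetic comparison.

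This concern rests on limited mosquito-cell evidence, so my plates must show whether it applies to flies. Meanwhile, the draft should name damage as the main untested explanation.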